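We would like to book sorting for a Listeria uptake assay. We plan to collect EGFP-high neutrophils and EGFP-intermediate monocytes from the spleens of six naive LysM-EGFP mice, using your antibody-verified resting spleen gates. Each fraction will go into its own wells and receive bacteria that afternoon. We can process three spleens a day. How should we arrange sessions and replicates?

Your replicates depend on brightness naming the cells correctly in an infection experiment. A rule like that can fail when cells enter a state in which it was never checked, because other populations may then meet it. During established Listeria infection, splenic neutrophils and monocytes have largely overlapping EGFP levels, and these gates would deliver mixtures.

That requires the infection to precede the identification. Your donors are naive, matching the conditions in which we verified the gates, and the fractions will be in separate wells before they meet bacteria. Later changes in fluorescence cannot mix them.

We will therefore sort on EGFP as usual. Book two mornings with three mice each, collect both fractions from every spleen, average replicate wells, and analyse the results as six pairs.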